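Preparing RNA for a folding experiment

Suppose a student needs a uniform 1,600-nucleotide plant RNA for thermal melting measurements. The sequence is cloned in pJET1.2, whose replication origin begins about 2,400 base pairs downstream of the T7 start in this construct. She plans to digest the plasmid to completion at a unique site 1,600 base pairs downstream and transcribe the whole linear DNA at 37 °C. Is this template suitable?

The template is suitable. An extra, shorter RNA can arise when T7 polymerase transcribes across a replication origin. On a pJET1.2 derivative cut beyond the origin, roughly half of the transcripts end inside it. What matters, therefore, is the stretch between promoter and cut.

Here the polymerase runs off about 800 base pairs before the origin would begin. The origin remains on the linear DNA, but outside the transcribed region, so no redesign is needed. The student should digest and transcribe as planned, confirm the size on her usual gel, and proceed to melting.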